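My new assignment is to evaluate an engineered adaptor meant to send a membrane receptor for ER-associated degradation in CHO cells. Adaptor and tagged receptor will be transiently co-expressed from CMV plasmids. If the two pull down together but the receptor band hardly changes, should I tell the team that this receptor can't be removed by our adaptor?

That would be premature. With US11 and MHC class I in HeLa, a strongly expressed substrate can be bound yet mostly survive, despite being sensitive. Our system may tolerate a different load, so I need to test that risk.

I'll hold the adaptor steady and use 100%, 20% and 5% of the receptor plasmid, with matched adaptor-free wells and promoterless filler. If the percentage removed climbs, I'll keep the lowest measurable dose. Otherwise, I'll withhold a negative verdict until receptor per cell is demonstrably lower, a known sensitive target is degraded, and a chase shows no adaptor-dependent receptor turnover.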